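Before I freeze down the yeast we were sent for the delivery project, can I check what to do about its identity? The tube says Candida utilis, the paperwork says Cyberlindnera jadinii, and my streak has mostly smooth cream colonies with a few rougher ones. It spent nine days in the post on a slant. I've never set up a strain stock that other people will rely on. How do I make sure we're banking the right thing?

Those names refer to the same species: Candida utilis is the older name for Cyberlindnera jadinii. Nine days on a slant is normally fine. The rough colonies may just be a variant forming pseudohyphae, but could be a contaminant.

Freeze a sweep of the original now, marked as unverified, and refrigerate the slant. Then restreak two smooth and two rough colonies on YPD at 30 °C for two days, repeat once, and check them under the microscope.

Sequence the ITS region from each, using ITS1 and ITS4 primers, and compare with the type strain. MALDI-TOF is quicker if a local facility covers this species. Both identify species only, so ask the sender for the strain number and expected appearance, and test any markers. If both forms match, bank the smooth one unless they say otherwise, keeping the rough separately. If neither does, request a replacement.

Grow the verified clone overnight, add sterile glycerol to 15 to 20%, and freeze about five master and ten working vials at −80 °C, with one in another freezer. Record both names, source, date, colony photos and sequencing results.

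Streak from one vial a week later to confirm recovery and purity, and have everyone scrape working stocks without thawing them.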